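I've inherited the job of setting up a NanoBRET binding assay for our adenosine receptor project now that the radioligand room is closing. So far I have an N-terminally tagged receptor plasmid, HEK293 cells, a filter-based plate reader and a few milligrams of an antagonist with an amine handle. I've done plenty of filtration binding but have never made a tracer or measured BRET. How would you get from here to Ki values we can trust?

Make one good tracer, measure its Kd, then benchmark against your radioligand Ki values. Run any missing reference compounds before the room closes.

1. Confirm that the tag is NanoLuc and the reader has luminescence filters near 460 nm and 610 nm longpass.

2. Couple 1 mg of antagonist to BODIPY 630/650 NHS ester in dry DMF with DIPEA, purify by HPLC and confirm the mass. A commercial fluorescent antagonist is easier if you lack chemistry support.

3. Transfect sparingly and seed about 20,000 cells per well in white, coated 96-well plates. Assay the next day in HEPES-buffered HBSS with 0.1% BSA, adding adenosine deaminase (1 U/mL) to remove endogenous adenosine.

4. Titrate 1 to 500 nM tracer, with and without 10 µM unrelated antagonist. After an hour at 37°C, add furimazine, wait five minutes and read. Fit the specific acceptor/donor ratio for Kd, and confirm equilibrium with a time course.

5. Run competitions with tracer near Kd and apply Cheng-Prusoff. Ki should hold at a second tracer concentration.

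I'd trust the assay when five or six known antagonists fall within about threefold of your filtration values across three experiments. Agonists often look weaker in intact cells. If the window is poor, check tracer affinity, then try another linker length or a structurally different red dye, since the dye itself can strengthen or weaken binding.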